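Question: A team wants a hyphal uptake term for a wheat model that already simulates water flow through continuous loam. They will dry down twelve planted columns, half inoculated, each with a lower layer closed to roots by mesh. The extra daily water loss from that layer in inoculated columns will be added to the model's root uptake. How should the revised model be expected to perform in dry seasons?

Model answer: A coefficient is being transferred from a divided system to an undivided one. Any resistance peculiar to the divider travels with it, because the measured treatment effect includes whatever the treatment does to overcome that resistance. Adding the effect to a model that never had the resistance counts the same flow twice.

In these columns, mesh can come to behave like a thin, incomplete layer of air, probably because the loam shrinks while drying. The uninoculated lower layer stays too wet, whereas hyphae apparently restore its connection. The model already includes that connection. It is therefore liable to overpredict water supply and predict stress too late, by an amount that depends on this particular soil.

The team should first determine conductivity in fungus-free 5 cm cores, with and without mesh at mid-height. They should saturate these, allow surface evaporation, weigh twice daily and log tensiometers 2.5 cm apart, centred on that plane. Conductivity is K = q/(Δh/Δz − 1), where q is half the evaporated volume per area and time, Δh is lower minus upper matric head, and Δz is the spacing. Control columns should match predictions with mesh. Only depletion in inoculated columns exceeding predictions without mesh would support an added uptake term.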